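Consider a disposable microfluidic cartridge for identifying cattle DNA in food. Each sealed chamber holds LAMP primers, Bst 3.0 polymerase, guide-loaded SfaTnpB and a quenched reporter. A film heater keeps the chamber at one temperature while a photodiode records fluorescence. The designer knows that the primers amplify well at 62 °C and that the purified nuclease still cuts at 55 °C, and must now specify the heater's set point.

Designers customarily test 50–65 °C, but that range favours amplification at the expense of reporter cleavage. Each activated nuclease cuts many reporters, so product too scarce for a gel can still light the chamber. Run fully loaded cartridges from 54 down to 42 °C in two-degree steps, comparing fluorescence with blanks. Dilute primers and polymerase if they suppress cleavage, then choose the setting that reliably detects the fewest copies with negative blanks. Expect roughly 46–48 °C. Evidence for that figure is narrow, so verify the cartridge against qPCR on food extracts.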